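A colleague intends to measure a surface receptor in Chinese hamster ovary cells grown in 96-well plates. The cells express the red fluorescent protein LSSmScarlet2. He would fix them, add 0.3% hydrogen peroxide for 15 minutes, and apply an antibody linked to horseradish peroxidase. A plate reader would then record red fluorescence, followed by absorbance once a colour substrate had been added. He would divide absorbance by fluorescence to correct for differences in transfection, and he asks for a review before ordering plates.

The weak point is the denominator. As a purified protein in buffer, LSSmScarlet2 loses its fluorescence after 15 minutes in 0.3% peroxide. How far that carries over to fixed cells is unsettled, but a similar loss would leave him dividing by little more than background, producing inflated, erratic ratios. Treating every well alike would not rescue them.

He should first read spare fixed wells, including untransfected wells as blanks. Half then receive the peroxide block, and half receive phosphate-buffered saline for the same time. After washing, he should reread them at identical settings and calculate, for each well:

Retention = (reading after − blank after) / (reading before − blank before).

If both groups retain signal equally well, he can keep the block, confirming once through the complete stain. If the peroxide wells lose more, the first thing to try is a far-red fluorescent antibody with no block, although this sacrifices enzymatic amplification. If the assay needs both the enzyme and the block, he should read the red signal before adding peroxide and use that as each well's denominator.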